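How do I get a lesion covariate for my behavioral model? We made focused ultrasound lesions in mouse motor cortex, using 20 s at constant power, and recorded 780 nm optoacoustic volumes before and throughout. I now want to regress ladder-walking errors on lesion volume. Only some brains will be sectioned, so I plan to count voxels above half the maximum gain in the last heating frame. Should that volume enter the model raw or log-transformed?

Fix the volumes before choosing a transform. Coagulating brain can peak and then fade during sonication, probably because extra scattering blocks light. Your mask could omit the destroyed center while counting warm, surviving cortex, which would distort the regression on either scale.

Express each voxel as fractional change from its baseline median, and remove those that decline from the outset. Pool the rest into shells about 0.25–0.5 mm thick, using r = √(x² + y² + (z/h)²) from the focus, with z along the beam and h the axial-to-lateral focal width ratio.

Now fit A(1 − exp(−t/τ)), excluding cooling frames. A shell is lesioned if it clearly rises, is interrupted, and gives R² < 0.95. If breathing spoils the fits, try flagging slopes below −5% per second, although that rule has little validation.

Evaluate (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell, and run your regression with both bounds. The true volume may be somewhat larger. Success elsewhere has been uneven, so use your sectioned brains to check the pattern and calibrate the thresholds.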